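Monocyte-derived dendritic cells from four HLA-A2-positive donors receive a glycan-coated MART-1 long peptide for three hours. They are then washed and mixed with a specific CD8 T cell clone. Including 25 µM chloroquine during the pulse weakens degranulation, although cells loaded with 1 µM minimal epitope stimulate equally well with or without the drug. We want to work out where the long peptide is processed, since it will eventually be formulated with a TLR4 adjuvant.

Begin with what the clone detects. In a simplified model, the number of peptide-MHC complexes is N = M × f, where M is surface HLA-A2 and f is the fraction carrying the epitope. The response saturates, roughly as R = Rmax × N/(K + N), where K gives half-maximal activation.

Abundant minimal peptide can put N far above K, so lowering M hardly changes R. Processed peptide is scarce, so R falls when either M or f falls. Chloroquine can lower M at this very exposure. Your pattern could therefore arise with processing intact, and the procedure follows from that ambiguity.

1. Measure M. Stain HLA-A2 after every inhibitor, matching dose, duration and activation state. For each donor, calculate (drug fluorescence − background)/(vehicle fluorescence − background).
2. Leave the plateau. Dilute minimal peptide until its response matches the long peptide's, and compare drug with vehicle there.
3. If M falls, report a drug-sensitive response in which processing and MHC-I availability cannot be separated. Additional donors cannot resolve this.
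4. Probe f with drugs that preserve M and viability. Try 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor separately, from 30 minutes before the pulse until its end. Inhibition by both proteasome drugs supports cytosolic processing, which TAP blockade should confirm.
5. Because activation can change the route supplying f, assign routes separately with and without 100 ng/ml LPS added alongside antigen. Proteasome dependence may appear only with LPS, though this needs testing for each antigen. Overnight prestimulation can deplete the uptake receptor DC-SIGN.
6. Read CD107a/b after 45 minutes of coculture, because reversible inhibition fades. Add overnight interferon-γ to catch enhancement by LPS.

The model is no correction formula. Evidence for the HLA-A2 loss is thin, and it could explain little or all of the inhibition. If staining and titrated responses both hold up, this confound is unlikely.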